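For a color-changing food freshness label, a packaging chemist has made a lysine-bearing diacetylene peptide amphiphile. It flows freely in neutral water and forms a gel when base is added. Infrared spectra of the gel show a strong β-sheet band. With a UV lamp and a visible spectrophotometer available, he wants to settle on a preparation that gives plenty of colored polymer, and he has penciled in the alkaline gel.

**1. Do his observations justify choosing the gel?**

They show only that it assembles. Base removes lysine's charge, and assembly driven by charge removal can reduce polymerization. The probable explanation is that neighboring diacetylenes react only in a certain geometry. Even peptides rich in β-sheet can remain almost unreactive.

**2. Which experiment should decide?**

He should measure polymer formation in liquids as well as gels. He can prepare 5 mM samples without added salt at pH 5, 7 and 9, plus the gelling pH, and record spectra after exposures spanning 30 seconds to an hour. The largest 400–700 nm absorbance integral at matched exposure identifies the region to explore more finely. A high ratio of 640 nm to 530 nm absorbance points to ordered blue chains. Neither quantity measures absolute conversion.

**3. Can he simply adopt pH 7?**

He cannot, because that starting value comes from a single acidic amphiphile, and a cationic one may peak elsewhere. He should accept whichever condition polymerizes best, even if it pours, and recheck after changing salts, sequence or lamp.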